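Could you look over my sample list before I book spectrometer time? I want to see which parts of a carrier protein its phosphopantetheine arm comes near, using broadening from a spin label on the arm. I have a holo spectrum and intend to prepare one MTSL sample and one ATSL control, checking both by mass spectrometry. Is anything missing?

Make your control by reducing the MTSL sample itself with ascorbate. Although ATSL looks similar, it can hinder the arm and produce two slowly interconverting forms, even with one clean mass. Your most useful peaks would divide, making distances come out too long. Evidence beyond one protein is lacking, but reduction barely alters the label.

Record everything paramagnetic first, then add five equivalents of ascorbic acid and allow two hours at 25 °C. Confirm the pH and complete peak recovery, and check against holo that nothing has doubled. Finally, repeat the measurements and subtract reduced from paramagnetic R₂.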